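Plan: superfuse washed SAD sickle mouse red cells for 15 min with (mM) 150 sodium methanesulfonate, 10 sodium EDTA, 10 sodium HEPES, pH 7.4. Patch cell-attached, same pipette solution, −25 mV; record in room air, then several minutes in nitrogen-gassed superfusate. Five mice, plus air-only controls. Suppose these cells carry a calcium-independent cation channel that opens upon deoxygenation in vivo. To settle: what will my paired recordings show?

Expected result: patches should be mostly quiet in air, then show step-like openings within minutes under nitrogen, with a clear rise in open probability. Air-only controls should stay quiet.

Reasons: deoxygenation polymerizes SAD haemoglobin in the intact cell, so the trigger is preserved. Sodium is available to carry the current, probably a picoampere or less per opening at this voltage. EDTA removes external calcium, which this channel does not need, and the lack of chloride reduces competing anion currents.

Could chloride removal distort the response by alkalinizing the cells? Chloride leaving through band 3 in exchange for base does raise internal pH at first. However, methanesulfonate is a small anion that also enters, limiting the shift, and red cell anion exchange is fast relative to the 15 minute superfusion. Any remaining shift is shared by the air baseline and the controls. It would also tend to reduce polymerization, so it could soften the response somewhat but should not create one. The paired increase can be read as activation by deoxygenation.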